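Dear colleague,

To measure antibodies against respiratory syncytial virus, people often use virus particles as the target, hoping to present the surface protein F in its original shape. But F refolds irreversibly by itself. After a few refrigerated days, little of that shape may remain, although a test for total F still finds plenty.

People studying cattle immunity have even less time. Neutrophils, a kind of white cell, begin programmed death within hours in chilled blood, so an evening assay understates what the morning's cells could do. The mechanisms differ, but neither sample stops changing when it is put away. Now consider your plan.

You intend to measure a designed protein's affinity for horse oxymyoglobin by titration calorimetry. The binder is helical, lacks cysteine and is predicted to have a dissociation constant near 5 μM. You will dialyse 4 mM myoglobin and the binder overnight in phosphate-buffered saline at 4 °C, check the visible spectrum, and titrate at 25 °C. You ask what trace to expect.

I would expect a binding curve only if the proteins survive the night, because you too are storing something that reacts unprompted. Oxygenated haem gives off superoxide, which yields peroxide. An intact binding surface is your equivalent of the original F shape or the living neutrophil. Your spectrum, like total F, could look reassuring after it has gone, and you might discard a good design.

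Millimolar oxyhaemoglobin dialysed overnight without reductant can give a falsely flat trace, probably from oxidative damage. This is known from one receptor system, so with myoglobin it needs testing. Split fresh preparations of both proteins, and dialyse one pair as planned and the other with fresh 1 mM β-mercaptoethanol, or 70 μL per litre. Titrate each pair and subtract its own myoglobin-into-dialysate blank. If only the protected pair binds, blame the handling and keep the reductant in every subsequent dialysis.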